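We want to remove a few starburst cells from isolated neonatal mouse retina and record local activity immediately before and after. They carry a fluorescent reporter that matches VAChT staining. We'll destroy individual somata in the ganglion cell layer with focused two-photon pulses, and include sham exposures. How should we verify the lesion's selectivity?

A selective label doesn't always mean a selective kill, so ask how the lethal agent could reach other cells. An immunotoxin injected into the eye spreads through living tissue, where uptake and vulnerability decide what dies. In ferret kits, VAChT-saporin can deplete distant horizontal cells as badly as starburst cells, which makes a survey of every layer necessary.

Your experiment has no spreading toxin. Two-photon damage is concentrated around the focus, and immediate recording leaves no days for remote populations to degenerate. The ordinary local check is appropriate. Confirm that targeted cells take up a membrane-impermeant dye, since bleaching alone can mimic ablation, check that adjacent cells exclude it, and compare activity with your shams.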